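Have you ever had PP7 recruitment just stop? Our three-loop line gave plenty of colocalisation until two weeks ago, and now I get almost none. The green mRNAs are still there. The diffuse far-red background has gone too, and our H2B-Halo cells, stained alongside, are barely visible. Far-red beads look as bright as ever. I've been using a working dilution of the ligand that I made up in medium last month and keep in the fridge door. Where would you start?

I would start by replacing the working dilution of ligand. The H2B-Halo cells have dimmed too, which points to labelling rather than PP7 recruitment, and so does the loss of diffuse background. Bright beads make a major laser or detection fault unlikely. Dilute ligand stored in medium for weeks can degrade or stick to the tube, and a fridge door adds light and temperature swings.

Make a fresh dilution from the DMSO stock in warm medium and use it straight away. Stain H2B-Halo cells with the old and fresh solutions side by side, using your usual concentration and imaging settings. Include a third well with fresh ligand at 100 to 200 nM for 15 to 30 minutes as a saturating control, plus a dish of the three-loop line at the usual dose.

- If fresh ligand restores the nuclei and colocalisation, discard the old solution and carry on.
- If only the high dose works, check the dilution arithmetic and suspect a weakened stock.
- If every well is dim, try an unopened aliquot or borrow ligand that is working for someone else. A Halo ligand of another colour will confirm that the cells still express the tag.
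- If known good far-red ligand also looks dim, check the saved acquisition settings, laser power and illumination angle, since bright beads can hide a partial loss of sensitivity.

I would only investigate the three-loop line itself if H2B recovers and it does not. In that case, check Halo fusion expression and thaw an earlier vial.

For the future, keep small single-use aliquots in anhydrous DMSO at -20°C, dry and dark, and let them warm before opening. Dilute into medium on the day. Also flag data collected since the old dilution was first stored, because labelling may have been falling before you noticed, which would underestimate colocalisation. An H2B-Halo well in each session will catch any recurrence early.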